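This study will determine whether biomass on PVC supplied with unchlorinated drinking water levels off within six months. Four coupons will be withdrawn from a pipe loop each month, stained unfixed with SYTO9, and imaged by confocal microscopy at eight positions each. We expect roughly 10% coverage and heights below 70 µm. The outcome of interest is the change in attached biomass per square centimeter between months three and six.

Flat biovolume alone will not establish a plateau. Even in films this sparse, clusters may stain only externally and conceal severalfold increases in cells.

Staining will be increased on mature pilot coupons until interiors stop brightening, with sterile coupons as background controls. Each month, we will score the largest clusters as solid or hollow in XZ and YZ views.

Half of every coupon will be reserved, sonicated for about three minutes in filtered, dechlorinated water, scraped and rinsed. The pooled liquid will provide total and intact counts, using SYBR Green I without and with propidium iodide. Intracellular ATP will be total ATP minus that passing a 0.1 µm filter. Concentrations will be multiplied by pooled volume over sampled area.

If clusters are hollow and biovolume stalls while counts and ATP rise, those assays will define the trend. Biovolume will be reported as a minimum, beside an outline-filled estimate that may include true voids. We will conclude that biomass has leveled off only if counts and ATP also stabilize.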